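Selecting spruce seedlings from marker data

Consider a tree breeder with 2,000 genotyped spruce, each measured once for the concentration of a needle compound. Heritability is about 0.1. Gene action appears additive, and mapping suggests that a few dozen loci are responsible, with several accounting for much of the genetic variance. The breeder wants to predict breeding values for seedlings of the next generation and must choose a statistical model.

The customary first choice is GBLUP, but weighting all markers alike beforehand wastes the trait's sparsity. Random forests can single out markers near large loci. With roughly 50 additive QTL they can be slightly more accurate, particularly when records number 1,000–2,000 and heritability is low. Adding QTL erodes their accuracy while leaving GBLUP's almost intact, so locus number largely determines the winner. Because this guidance comes from limited livestock simulations, simulate the spruce population with 50, 100 and 5,000 QTL, tune separately, and compare seedling accuracies on about 20 shared replicates.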